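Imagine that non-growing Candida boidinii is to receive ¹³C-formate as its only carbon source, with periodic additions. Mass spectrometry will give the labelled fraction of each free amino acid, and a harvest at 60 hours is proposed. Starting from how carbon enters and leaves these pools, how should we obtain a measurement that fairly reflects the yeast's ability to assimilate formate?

Take a well-mixed pool containing P carbon, with labelled fraction f. Let labelled carbon enter at rate a and unlabelled carbon at rate u. Outflow removes both proportionally, so

df/dt = [a(1 − f) − uf]/P.

Thus f falls whenever a/(a + u) drops below it. A free pool reflects its recent supply, and waiting need not enrich it.

Such a fall occurs in dense, non-growing Komagataella phaffii on formate alone, between 24 and 72 hours, despite replenishment. Release of old biomass carbon, raising u, is one unverified explanation. For C. boidinii, the direction must be measured.

That requires two times, 24 and 60 hours. Because feeding can affect a, take each sample 2 hours after an addition. Use duplicates to estimate scatter and unlabelled controls to define background. Evaluate f for serine, glycine and aspartate, since methionine can stay high while they decline.

Background values at both times settle nothing, so sample earlier. If f is clearly above background and holds or grows, retain 60 hours and the same feeding, final addition included. If f(24) − f(60) exceeds scatter and measurement error, harvest at 24 hours.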